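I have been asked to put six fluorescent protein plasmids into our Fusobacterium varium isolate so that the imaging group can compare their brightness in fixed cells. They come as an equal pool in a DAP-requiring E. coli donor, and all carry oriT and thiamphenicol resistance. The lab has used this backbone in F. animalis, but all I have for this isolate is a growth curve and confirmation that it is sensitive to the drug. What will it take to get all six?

Most people would try a small mating and add a heat shock, since that helps some bacteria. But the useful stress depends on the organism. In F. animalis, a short ethanol exposure can roughly quadruple efficiency, while 15 minutes at 42°C offers no clear gain. That knowledge is limited to one strain, and I have a different species. Ethanol is my leading candidate, but I need to compare it with heat and no treatment.

First I need numbers. A 95% chance of recovering k equally abundant plasmids takes about k × ln(20k) independent transconjugants, which is 29 for six. Borrowing the untreated F. animalis efficiency of 10^-8 to 10^-7 as a provisional guess, I get 0.3 to 3 billion recipients. I will grow extra to cover unevenness and sibling colonies.

I will grow the donor for about 9 hours. The recipient gets about 6 anaerobic hours in tryptic soy broth with 5 µg/mL hemin and 1 µg/mL menadione. I will spin both at 3,500 × g for 5 minutes and wash them in antibiotic-free medium.

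Then I will split the recipient three ways. One portion gets 12% (vol/vol) ethanol for 15 minutes, another gets 42°C for 15 minutes, and the last is left alone. All get washed before meeting the donor, so no ethanol carries over.

Each portion is mixed with donor in 1 mL of supplemented broth, pelleted at 1,500 × g for 5 minutes, and spotted on Columbia agar with hemin, menadione and 300 µM DAP. After 18 to 20 anaerobic hours at 37°C, I will select anaerobically on DAP-free plates containing 5 µg/mL thiamphenicol.

I want several independent cultures, with viable counts before and after treatment. Killing can flatter the per-recipient ratio, so total colonies will decide both the treatment and the donor proportion. Poor survival means trying a gentler exposure. Finally, I will genotype colonies to find all six.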